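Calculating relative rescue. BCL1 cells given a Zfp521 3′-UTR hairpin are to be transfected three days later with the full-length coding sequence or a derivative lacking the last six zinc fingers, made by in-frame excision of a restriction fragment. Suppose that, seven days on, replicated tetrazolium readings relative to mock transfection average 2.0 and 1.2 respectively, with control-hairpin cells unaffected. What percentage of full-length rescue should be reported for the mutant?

Mock-transfected knockdown cells define zero rescue at 1.0, so that baseline must be subtracted. The full-length construct adds 1.0 and the mutant adds 0.2. Dividing 1.2 by 2.0 to obtain 60% would wrongly credit the mutant with signal present without any rescue.

If the result later proved misleading, the step unseen by the controls would be delivery or expression of the two constructs. The deletion plasmid is shorter, but six zinc fingers account for roughly 0.5 to 0.8 kb of a plasmid probably around 9 kb. Equal masses would therefore differ in copy number by roughly 10% or less, in the mutant's favour, which cannot explain a fivefold deficit. Both coding sequences lack the targeted 3′ UTR, and the excision preserves the reading frame. The shortened protein could be less stable, but nothing here suggests the severalfold loss required. A blot would address that before the defect is assigned to a specific activity of those fingers, and it would not alter the calculation.

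The mutant should be reported as giving 20% of full-length rescue, calculated as (1.2 − 1.0)/(2.0 − 1.0) × 100, measured as recovery of tetrazolium signal above mock.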